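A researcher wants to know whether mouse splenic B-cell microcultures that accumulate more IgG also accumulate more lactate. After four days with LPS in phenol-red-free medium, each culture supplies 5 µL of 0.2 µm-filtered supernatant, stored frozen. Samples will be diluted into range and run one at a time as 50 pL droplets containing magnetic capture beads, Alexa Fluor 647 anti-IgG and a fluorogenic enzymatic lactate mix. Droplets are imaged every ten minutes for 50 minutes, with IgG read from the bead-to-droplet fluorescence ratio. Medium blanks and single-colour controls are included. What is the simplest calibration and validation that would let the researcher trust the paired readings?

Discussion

The quantities required are two concentrations per culture, so begin by asking what could make either signal misreport its concentration or falsely follow the other. Filtration has removed the cells, which means nothing is secreted during imaging. IgG binding should approach a plateau, while the lactate signal develops from a fixed starting amount. Standards read at matching times can describe both.

Fluorogenic products can escape from droplets and enter their neighbours, which would blur differences in a mixed emulsion. Here each run contains one sample, so neighbours have the same composition, and any loss to the oil is shared by the standards. No barcoding or leakage study is needed. The bead ratio can also fall at excessive IgG concentrations, but dilution into range addresses that, provided the range is established on the rising part of the curve.

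Interference between the assays matters more, because it could manufacture a correlation. Single-colour controls cover spectral spillover, although they cannot show whether the lactate reaction alters the bead signal. Putting both analytes into the standards answers that at almost no cost. Finally, LPS cultures contain abundant IgM, which could occupy beads that capture light chains. The capture reagent is unspecified, so recovery from real supernatant is the appropriate test of this and other matrix effects.

The solution is to prepare about six mixed standards of mouse IgG and lactate in equivalently diluted medium, including high IgG with low lactate and the reverse, and run them as droplets with the complete reagent mix. Choose one reading time for each analyte at which its curve still rises clearly, and use those times throughout. Validate once on a few supernatants spanning the range, spiking in known amounts of both analytes and accepting roughly 80 to 120 percent recovery. If that passes, the paired readings can be trusted with good confidence. Average the droplets, correct for dilution and calculate the correlation with one point per culture.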